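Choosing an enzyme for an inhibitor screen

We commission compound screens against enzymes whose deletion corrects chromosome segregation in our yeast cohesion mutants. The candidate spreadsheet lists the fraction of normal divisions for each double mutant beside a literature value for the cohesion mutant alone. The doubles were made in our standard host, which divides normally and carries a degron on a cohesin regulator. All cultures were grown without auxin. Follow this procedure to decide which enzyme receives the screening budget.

1. Establish the baseline before ranking anything. Score the cohesion mutant with and without the degron. An uninduced tag can lower a protein about tenfold, even without TIR1, and suppress a mutant while the host looks healthy. The spreadsheet would award that rescue to every candidate.
2. Measure the regulator in tagged and untagged cells at matched stages, because the loss varies and many tags cause none. Use an antibody that recognizes both forms.
3. Score wild type, singles and shortlisted doubles in both backgrounds. Subtracting one correction from the whole column fails because the tag can affect each genotype differently.
4. Rank by the fraction of normal divisions in the untagged double minus that in the untagged cohesion mutant, with uncertainty from independent cultures. An inhibitor will have to work in cells without the tag.
5. Set aside candidates whose rescue needs the tag, since inhibiting them alone is unlikely to suffice. They may still belong to the mechanism.
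6. Fund the strongest reproducible untagged rescue, and run the screen in untagged cells so that hits do not depend on the degron.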